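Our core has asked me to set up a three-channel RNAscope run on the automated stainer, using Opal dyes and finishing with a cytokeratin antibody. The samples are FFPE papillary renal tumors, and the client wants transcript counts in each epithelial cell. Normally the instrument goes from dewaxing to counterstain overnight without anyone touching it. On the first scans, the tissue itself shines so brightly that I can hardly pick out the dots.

This needs a photobleach, and I will have to split the run to fit it in. Treating the slides up front would be convenient, but alkaline peroxide before hybridization weakens staining, presumably by damaging the RNA. Treating them the next morning could wipe out the Opals.

So my first program will end after the probes, AMP1, AMP2 and AMP3. The finished amplification trees withstand bleaching well enough to count, and no HRP reagent or dye will have been dispensed.

I will unload the slides, dip them in PBS, and lay them in a clear dish of fresh 4.5% hydrogen peroxide and 24 mM NaOH in PBS for 30 minutes on a white lightbox. After thorough rinses in sterile deionized water and wash buffer, they go back on for channel development, cytokeratin and counterstain.

Support for this timing is only qualitative, so I will first check PPIB and dapB on neighboring sections, bleached and unbleached, at fixed exposures. I want lower background, steady PPIB counts and empty dapB. If counts slip, I will cut the bleaching time.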